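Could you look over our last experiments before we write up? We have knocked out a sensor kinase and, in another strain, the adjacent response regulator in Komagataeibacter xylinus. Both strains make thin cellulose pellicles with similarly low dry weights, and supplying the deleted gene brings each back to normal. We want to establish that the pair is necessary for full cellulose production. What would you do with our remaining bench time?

Spend it on removing both genes together. Thin pellicles could come from whichever protein is left acting alone, and your rescues would look identical because they rebuild the pair. This possibility rests on sparse evidence, but you can test it directly.

1. Construct an unmarked, in-frame double deletion.
2. Weigh its pellicles alongside wild type, both singles and the double with both genes restored, keeping vectors matched.
3. Claim necessity only if the double has a rescuable deficit. If its confidence interval excludes any important shortfall, report the pair as dispensable under these conditions.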